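Co-cultures of dendritic cells and T cells are meant to rank adjuvants by the proliferation they produce. Some adjuvants suppress it instead, through both nitric oxide and prostaglandin E2. Inhibiting nitric oxide production achieves little, and its contribution only becomes clear when both are blocked.

I also read about balance beams. Mildly uncoordinated mice can post normal times by dragging themselves along rather than walking. Both measurements register an end result that can come about in two ways, so losing one way doesn't abolish it.

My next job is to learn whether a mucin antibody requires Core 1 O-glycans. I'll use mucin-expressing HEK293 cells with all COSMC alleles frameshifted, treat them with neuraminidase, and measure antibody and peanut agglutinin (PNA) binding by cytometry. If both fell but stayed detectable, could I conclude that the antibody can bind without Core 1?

I too would be blocking once and reading only the end result. COSMC, which folds the synthase C1GALT1, is my nitric oxide. My prostaglandin, or my belly crawl, is probably COSMC2, once written off as a pseudogene but apparently a weak chaperone. I might credit Core 1-independent binding to an antibody that is finding leftover Core 1.

So no: frameshifts don't make these cells Core 1-free, and faint PNA staining may well be genuine. I'll add a COSMC/COSMC2 double knockout, using guides and primers that distinguish the genes, and a C1GALT1 knockout for background. I'll verify the loss with PNA, and claim independence only if specific antibody binding survives it.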